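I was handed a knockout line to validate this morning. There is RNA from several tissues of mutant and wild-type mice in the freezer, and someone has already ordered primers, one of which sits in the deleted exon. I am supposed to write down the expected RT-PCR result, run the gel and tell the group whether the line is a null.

My instinct is to predict blank mutant lanes, but that assumes only this locus supplies the primer sites. A retrocopy, a spliced mRNA reinserted elsewhere, could keep both. If transcribed, it would give a full-sized band in a true null, with clean no-RT controls. Mouse Rap1a behaves this way.

So I will first search the assemblies with the spliced mRNA for intronless matches. If any fit my primers, I will sequence several cloned products or digest at a site unique to the parent. My verdict will rest on whether the parental product disappears.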